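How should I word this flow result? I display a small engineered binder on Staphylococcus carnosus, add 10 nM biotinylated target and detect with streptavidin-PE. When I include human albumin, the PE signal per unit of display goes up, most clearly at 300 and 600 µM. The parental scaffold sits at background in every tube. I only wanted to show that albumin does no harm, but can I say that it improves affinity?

Most people would subtract the parental scaffold, see the increase survive and call it tighter binding. However, that much albumin can lift the signal of target binders generally in this assay. Your scaffold captures no target, so it stays dark either way.

Repeat the entire series alongside an unrelated protein that recognizes your target and has no albumin affinity. Ideally, pick another scaffold, and make sure the display tag doesn't bind albumin either. That curve is your baseline.

For both proteins, subtract background, divide by display and express each point relative to zero albumin. Then divide your binder's fold change by the reference's. If you get about one, write "target binding was retained." If you get clearly less, albumin may be competing even though your raw signal went up.

Treat that quotient as rough. The effect is sparsely documented, and equal enhancement is an untested assumption, so aim for similar occupancy and try a second reference. To claim better affinity, you would need kinetics or target titrations with and without albumin, each with its own fitted plateau.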